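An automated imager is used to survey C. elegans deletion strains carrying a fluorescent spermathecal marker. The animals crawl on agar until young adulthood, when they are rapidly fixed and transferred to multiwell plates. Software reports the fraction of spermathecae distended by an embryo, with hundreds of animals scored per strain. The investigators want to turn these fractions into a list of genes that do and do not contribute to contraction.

Begin with what produces an occupied spermatheca. If embryos enter at rate r and stay for a mean time T, the occupied fraction at steady state is approximately

occupancy = r × T.

Both quantities describe the animal before fixation, while it was crawling. Thus T reflects the spermatheca's own contraction together with any help from body movement. If that help can empty a weak spermatheca promptly, T and occupancy stay normal, even in a strain that would fail most transits when held still. Scoring more animals only measures the same normal value more precisely.

It follows that raised occupancy can promote a gene, but exclusion requires watching transit without crawling.

1. Advance strains with raised occupancy or embryo fragments. Film the rest, starting with paralogs and partners of hits, and call unfilmed strains unresolved.
2. Immobilize live young adults on 5% agarose with 0.05 µm polystyrene beads. Record the first ovulation at one frame per second until exit or for 30 minutes. Identically mounted controls must almost always succeed. Otherwise, correct the mounting.
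3. Classify transits as successful, trapped behind a closed valve, returned to the gonad arm, or retained despite an open valve. Unfinished transits are failures.
4. Time entry up to distal neck closure, dwell from then until valve opening, and exit from then until valve closure.
5. Choose the sample size. Each animal succeeds with probability 1 − p, so n independent animals all succeed with probability (1 − p)^n. Five movies miss a 30% failure rate about 17% of the time. Extend to ten or more after any abnormality.
6. Compare failures with controls by Fisher's exact test, compare timings, and exclude a gene only when both assays look normal.

Evidence for these misses is sparse, and assistance from movement has not been tested directly. Sensitivity to mounting is another explanation, so report both assays and describe such strains as defective under immobilization.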